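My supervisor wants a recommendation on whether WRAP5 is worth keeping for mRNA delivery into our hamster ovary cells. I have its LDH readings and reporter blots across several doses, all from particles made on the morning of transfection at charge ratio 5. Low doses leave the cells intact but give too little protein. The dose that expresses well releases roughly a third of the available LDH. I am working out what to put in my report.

A quick verdict that WRAP5 has no usable dose would treat the behaviour of fresh particles as the behaviour of every preparation. I have varied dose but never storage time. After one to three months assembled at 4 °C, these particles can cause very little leakage and still express well. Free peptide might join the particles or stick to the tube, although neither explanation is established.

I will make a batch now at 3 nmol of peptide per microgram of mRNA. With both in equal volumes of 5% glucose, I will add RNA to peptide, wait half an hour, sonicate for five minutes and refrigerate. Spare peptide and frozen RNA will supply a fresh comparator on day 30.

Both go on one plate at the effective dose, with four serum-free hours before I add serum to 10%. At 24 hours I will run a shared blot and calculate toxicity as 100 × (treated − untreated) ÷ (lysed − untreated). I want well under 20% with enough protein. The effect has only thin support, from HeLa cells, so my recommendation must wait for this check.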